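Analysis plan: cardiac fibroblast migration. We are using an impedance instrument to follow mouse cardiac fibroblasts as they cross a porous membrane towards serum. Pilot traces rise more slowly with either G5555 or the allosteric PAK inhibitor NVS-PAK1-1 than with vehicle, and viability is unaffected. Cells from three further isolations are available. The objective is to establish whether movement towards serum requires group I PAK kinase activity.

The conventional analysis would accept agreement between two unrelated inhibitors as proof, but both could produce the same on-target gain of function. Inhibited PAK keeps its binding partners and, in fibroblasts, appears to build up as a scaffold that overstimulates PI3K. Lowering the dose or shortening exposure would not exclude this. Our primary question will therefore be whether the defect survives PI3K co-inhibition.

1. We will first compare each inhibitor with vehicle at the assay's dose and timing, measuring phospho-AKT over total AKT, cell area, and cortactin rings in at least 100 cells per replicate. This local check matters because reports are mixed, and phospho-AKT falls in some cancer lines. A fall will not cancel the next step, since local PIP3 patches could remain.
2. Each isolation will receive vehicle, PAK inhibitor, 10 µM LY294002 or both drugs, starting an hour before recording. Every treatment will run with and without a gradient.
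3. The gradient response, R, will be the signal with a gradient minus the signal without one at a fixed time. Spreading also affects impedance, so we will verify it by counting cells that have crossed.
4. We will confirm that a response survives LY294002 alone. Otherwise, the rescue test will be reported as uninformative.
5. We will compare R(vehicle) − R(PAK inhibitor) with R(LY294002) − R(both).
6. We will verify that co-treatment suppresses any excess signalling and that PAK autophosphorylation stays low, adjusting doses if needed.

If the deficit disappears, migration can proceed without PAK catalysis when PI3K is inhibited. A smaller deficit implicates PI3K in part. One that persists despite verified suppression supports, without proving, a direct requirement.

The scaffold explanation remains a model, and LY294002 is imperfectly selective. Evidence for migration rescue concerns persistence in one fibroblast system, so we will not assume that it extends to membrane crossing.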